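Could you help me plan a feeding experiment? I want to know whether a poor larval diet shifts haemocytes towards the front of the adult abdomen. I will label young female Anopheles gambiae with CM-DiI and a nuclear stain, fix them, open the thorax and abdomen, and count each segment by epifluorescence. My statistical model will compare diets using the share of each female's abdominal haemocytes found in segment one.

Your model needs a sound first-segment count, and dissection can lower it. Some cells stay visible, so you could calculate a distorted share without noticing. The likeliest reason is that torn flight muscle picks up CM-DiI and its glow conceals neighbouring cells.

Fix females at five to six days old and remove the head, legs and wings, leaving the thorax and abdomen closed. View each dorsal side up at 200–400×. Count segment one through the cuticle, accepting only cells 9–18 µm across with both labels. Then dissect for the remaining segments. Before a large run, count segments two to seven in about 15 females before and after opening, to confirm that your denominator holds. Use the same preparation for both diets at each site, and check that pigmentation or autofluorescence does not make either group harder to read.

You can safely write that segment one was counted intact because dissection can reduce identifiable cells. Claiming that you detected every cell, or that masking is the established cause, would go too far. Build the model on intact first-segment counts and report shares of visible haemocytes.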